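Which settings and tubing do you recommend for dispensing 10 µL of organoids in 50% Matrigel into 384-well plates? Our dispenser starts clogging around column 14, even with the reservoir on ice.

Clogging around column 14 usually means the Matrigel is gelling in the tubing and tips, which warm up even with the reservoir on ice. Assuming a Multidrop-style peristaltic dispenser, use the standard-bore silicone cassette with roughly 0.5 mm tips, the shortest tubing available and medium speed. Check delivery by weight, since 10 µL is near that cassette's lower limit.

Refrigerate the cassette for at least 30 minutes, flush with 10 to 20 mL of ice-cold medium, then prime with suspension and dispense immediately. Keep slack tubing in ice and the plates chilled. Flush with cold medium between plates or at any pause, and rinse with cold PBS and water before ethanol, which precipitates the protein.

If it still blocks, look at the plug. Clear gel across several tips means warming, while clumps in individual tips mean oversized or settling organoids. For those, strain through 70 µm before adding Matrigel and swirl the reservoir regularly. Spin filled plates briefly at about 100 g while cold, then set them at 37°C for 15 to 20 minutes.

If your assay allows it, dispensing 30 to 40 µL in 5 to 10% Matrigel into ultra-low attachment plates is much more forgiving. For just a few plates at 50%, use an electronic multichannel with chilled tips.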